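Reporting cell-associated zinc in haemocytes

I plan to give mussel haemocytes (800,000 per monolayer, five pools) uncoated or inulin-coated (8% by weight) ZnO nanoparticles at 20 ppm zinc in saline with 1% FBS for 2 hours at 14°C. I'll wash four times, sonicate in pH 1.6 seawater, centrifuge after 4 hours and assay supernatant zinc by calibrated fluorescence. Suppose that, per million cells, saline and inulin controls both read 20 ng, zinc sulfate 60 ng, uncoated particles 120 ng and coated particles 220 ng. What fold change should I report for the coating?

I first need to separate the zinc the cells already had from what they acquired. Both controls read 20 ng, so uncoated particles added 100 ng and coated particles added 200 ng per million cells. Zinc sulfate added 40 ng, but that is a separate treatment, so I wouldn't subtract it.

Could free inulin explain the difference? The inulin control shows no change in baseline zinc, though it doesn't strictly test uptake when extra zinc is present. Still, 20 ppm zinc is about 25 mg/L ZnO, so even complete shedding of the coating gives only about 2 mg/L inulin. That is a trace of a neutral, weakly zinc-binding sugar among several hundred mg/L of serum protein. I can't see it plausibly doubling accumulation from solution.

I also wonder about particles that survive four washes on cell surfaces or exposed plastic, since the acid will dissolve those too. Surface-bound zinc legitimately counts as cell-associated, although it prevents me from claiming internalization. Plastic would have to retain about 80 ng more coated-particle zinc per well to explain the difference. A cell-free well would check that, but nothing here suggests such selective sticking of a hydrophilic coating in serum.

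I would report a 2.0-fold increase in background-corrected, cell-associated zinc with the coating, calculated as (220 − 20)/(120 − 20). The uncorrected ratio, about 1.8, describes total zinc including the cells' own.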